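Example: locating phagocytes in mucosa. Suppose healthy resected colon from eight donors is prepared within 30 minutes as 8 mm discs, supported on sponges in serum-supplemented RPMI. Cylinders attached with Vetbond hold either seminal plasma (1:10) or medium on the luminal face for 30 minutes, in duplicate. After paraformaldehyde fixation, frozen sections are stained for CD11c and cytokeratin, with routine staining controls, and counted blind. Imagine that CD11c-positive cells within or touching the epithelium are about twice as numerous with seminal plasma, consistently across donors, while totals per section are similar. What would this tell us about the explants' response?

The result indicates that seminal plasma prompts resident CD11c-positive phagocytes to move rapidly towards and into the colonic epithelium.

The explants have no blood supply to deliver new cells, and 30 minutes is too short for appreciable proliferation or new CD11c expression. With totals unchanged, a doubling at the epithelium is best explained by redistribution. Is there enough time for that? Tissue phagocytes can crawl at roughly one to a few micrometres per minute, and many already lie just beneath the epithelium, so they need to travel only a cell length or two.

Cutting, culture and Vetbond could each disturb the tissue, but the medium controls receive the same handling and come from the same donors, so these do not explain the difference. Cytokeratin defines the epithelial boundary, blind counting limits scoring bias, and agreement across eight donors makes chance unlikely.

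Because CD11c marks both dendritic cells and some macrophages, the finding is properly described as recruitment of local mononuclear phagocytes to the epithelium, where they are better placed to encounter luminal material.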